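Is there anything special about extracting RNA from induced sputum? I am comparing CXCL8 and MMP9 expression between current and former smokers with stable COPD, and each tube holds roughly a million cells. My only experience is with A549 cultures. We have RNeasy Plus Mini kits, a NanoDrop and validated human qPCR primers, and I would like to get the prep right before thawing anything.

Most people would shred the lysate and trust the gDNA eliminator column. However, sputum contains bacteria that probably withstand this treatment, so their DNA reaches the eluate and exaggerates your RNA concentration. Removing it afterwards takes repeated DNase digestion, which degrades RNA. Open the bacteria first by vortexing each pellet in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Centrifuge for 1 minute at 12,000 × g, apply the supernatant to the eliminator and continue without DNase. Validation is sparse, so test your RNA directly with universal bacterial primers.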